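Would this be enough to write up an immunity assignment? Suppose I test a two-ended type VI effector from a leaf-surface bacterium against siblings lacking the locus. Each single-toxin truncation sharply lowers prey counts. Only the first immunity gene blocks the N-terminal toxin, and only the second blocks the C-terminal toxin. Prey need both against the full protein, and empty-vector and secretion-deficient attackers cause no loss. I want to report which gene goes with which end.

Yes, those results would complete the assignment. Each truncation kills, and each is stopped by exactly one gene. Your controls tie the killing to the expressed construct and a working secretion system, while the need for both genes against the full protein agrees with the separate pairings.

Sibling competition leaves a gap when one domain fails to harm unprotected kin. That can happen with a secreted, functional domain, as it does in an Aeromonas effector, and it makes the corresponding immunity gene look unnecessary. That is when you would test activity in another species and, if it is susceptible, repeat the mapping there with stronger induction and an attacker lacking its other antibacterial effectors.

In your scenario, both ends kill siblings, so no domain or immunity gene remains unexplained. Additional prey species and effector deletions are not needed to answer your question. Report the first gene as the partner of the N-terminal toxin and the second as the partner of the C-terminal toxin, along with your assay conditions and controls.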